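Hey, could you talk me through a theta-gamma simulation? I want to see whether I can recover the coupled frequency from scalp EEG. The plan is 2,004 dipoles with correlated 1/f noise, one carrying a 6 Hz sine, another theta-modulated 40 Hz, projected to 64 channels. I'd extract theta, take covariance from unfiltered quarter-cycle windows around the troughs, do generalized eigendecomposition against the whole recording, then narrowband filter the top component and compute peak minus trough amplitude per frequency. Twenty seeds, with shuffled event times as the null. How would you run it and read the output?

I'd run it as planned, mean-centring each roughly 42 ms window and lightly regularizing the whole-recording covariance. Keep the gamma filters wide enough to pass the 34 and 46 Hz sidebands, which carry the modulation, and refit the decomposition for every shuffle. Sharp theta waveforms can mimic coupling through phase-locked harmonics, but your pure sine has none, and linear projection adds none.

Assuming gamma is strongest at troughs and reasonably clear of the noise, the top eigenvalue should exceed the null across seeds, with a scalp pattern matching the gamma dipole. Peak minus trough amplitude will then show a negative dip around 40 Hz, which is your recovered frequency.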